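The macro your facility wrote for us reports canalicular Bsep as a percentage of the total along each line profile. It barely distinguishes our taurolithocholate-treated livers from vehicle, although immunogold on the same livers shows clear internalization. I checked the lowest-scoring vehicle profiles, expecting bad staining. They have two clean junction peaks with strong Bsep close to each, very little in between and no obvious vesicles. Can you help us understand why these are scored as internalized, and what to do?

My best bet is that the macro counts only a central window as canalicular. Your low scorers sound like normal canaliculi with an open lumen: the two Bsep peaks are the opposing membranes, and the gap is bile space. A thin optical section can cross either lumen or microvilli, so a dim center need not mean transporter loss.

To check, overlay the scoring window on a few of those profiles, and plot score against junction spacing for all the vehicle data. Scores that fall as spacing increases would support this. If the window already scales with spacing, see whether it stops at the junction maxima, which would cut off the outer part of each membrane peak.

Ask the facility for a ratio that omits the center. Select profiles on the junction channel alone, with two resolved peaks within 15% in height, a valley below 20% of the lower peak and flat tails, so the membrane lies in the focal plane. Subtract background and sum Bsep over both sides in a 0.5 µm window centered on each junction peak (M), the next 0.5 µm outward (N) and a 1 µm window deeper in the cytoplasm (F). Report M/(N + F), which falls with internalization, with whole-profile variance as a cross-check.

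Lock the settings and rerun everything blind, checking that vehicle livers agree and your immunogold-positive livers score lower. Your existing lines should do if they are about 8 µm long with 0.1 µm pixels. Keep the wide canaliculi and report width separately, since taurolithocholate can itself alter it, and use the animal as your unit for statistics.

If the groups still overlap, the internalized Bsep may be too close to the membrane to resolve. Measure how far the gold particles lie from it in your electron micrographs. If most are within about 200 nm, conventional confocal will struggle with any macro, and I would use STED or rely on the immunogold counts.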